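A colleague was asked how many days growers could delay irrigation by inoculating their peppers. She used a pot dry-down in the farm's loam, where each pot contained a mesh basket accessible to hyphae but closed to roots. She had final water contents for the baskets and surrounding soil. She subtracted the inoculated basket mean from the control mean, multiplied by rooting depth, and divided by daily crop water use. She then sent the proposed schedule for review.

The schedule depends on control baskets behaving like field soil, which has not been shown. Mesh in drying loam can act as a partial air gap despite soil on both faces. If hyphae merely bridge it, the supposed reserve is water that uninoculated field peppers already get, and delaying irrigation could stress them.

She should first obtain two baselines. Saturate replicate fungus-free cores, 5 cm tall and packed like the pots, with and without mesh at mid-height. Dry them from the top, weighing twice daily and logging tensiometers 1.25 cm either side of mid-height. Use the retention curve to express each pot's surrounding moisture as an upper reading, then translate the corresponding lower readings into predicted basket moistures.

Controls should agree with the mesh baseline, allowing for replication, distance and drying rate. The candidate gain is then the no-mesh baseline minus inoculated basket moisture. If that is indistinguishable from zero, these data justify no delay.

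Support for this correction comes from few soils, and mesh can also hide benefits from altered soil structure. Any schedule needs checking in undivided plots.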